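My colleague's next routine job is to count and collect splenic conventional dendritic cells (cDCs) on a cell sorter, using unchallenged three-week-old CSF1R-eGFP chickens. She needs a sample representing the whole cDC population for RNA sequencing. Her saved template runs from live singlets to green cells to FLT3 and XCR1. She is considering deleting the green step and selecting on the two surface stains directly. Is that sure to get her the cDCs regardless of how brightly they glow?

She should delete the green gate and sort on FLT3 and XCR1. Yes, in these birds that will select cDCs whatever their brightness, because eGFP no longer has any part in the decision.

The saved template discards splenic cDCs with little or no reporter signal. At this age the loss can be about a fifth, although her sorter may give a different figure. Nobody knows whether these cells have silenced the transgene or are simply the dim end of one population, so she cannot assume that the green cells represent them in an RNA profile.

I would revise her procedure as follows.

1. Incubate the splenocytes on ice for 30 minutes with 0.1 µg/ml anti-FLT3 (ROS-AV184) and 0.2 µg/ml XCL1-AF647 to label XCR1.
2. Wash, label with goat anti-mouse IgG1-PE diluted 1/2000, and wash once more.
3. Add a 1/4000 dilution of 1 mM SYTOX Blue. XCL1 can stick to dead cells lacking XCR1, and these must stay out of the collection tube.
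4. Trigger the sorter on scatter. An eGFP threshold left in the settings would hide dim cells even after the gate was deleted.
5. Display every live singlet on a plot of FLT3 against XCR1, and draw the sort gate around the FLT3-high XCR1-positive cluster. Verify it with fluorescence-minus-one tubes. Insist on high FLT3, since some macrophage-like cells stain faintly.
6. Collect the entire cluster, and take its share of live singlets as the cDC frequency.
7. Use the recorded eGFP values afterwards to count the positive and negative fractions in each bird.

She should still run her normal purity check after sorting. The old template would serve if she needed only some cDCs, with no concern for yield or representativeness. For a total count and a profile of the whole population, she should use the revised one.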